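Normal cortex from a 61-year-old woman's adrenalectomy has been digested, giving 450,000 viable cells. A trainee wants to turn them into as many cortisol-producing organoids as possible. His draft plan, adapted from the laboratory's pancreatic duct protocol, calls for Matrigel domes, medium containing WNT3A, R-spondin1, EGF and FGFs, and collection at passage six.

**What should he change first?**

He should omit Matrigel and let the cells self-assemble in suspension, seeding 30,000 into each of fifteen wells of a low-adhesion 24-well plate.

**Why would domes disappoint?**

Adult adrenocortical cells form organoids by aggregating, which gel probably restricts. Embedded, they grow adherently and most are lost at passaging. Evidence is limited, but he can compare recovery using a spare aliquot.

**When should he collect?**

He should collect by passage three, because expansion then declines sharply even when the floating organoids still look healthy.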